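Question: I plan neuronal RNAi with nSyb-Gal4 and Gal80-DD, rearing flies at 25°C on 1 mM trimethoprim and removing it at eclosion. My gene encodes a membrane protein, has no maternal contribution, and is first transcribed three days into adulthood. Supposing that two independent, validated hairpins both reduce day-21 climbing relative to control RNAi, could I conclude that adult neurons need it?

Best answer: Whenever an inhibitor sets the start of an experiment, ask what could happen beforehand, since inhibition is seldom total. Under your rearing conditions, Gal80-DD does let this driver make some hairpin. For genes used in development, that can produce flies that are damaged on emergence and merely appear to degenerate as adults.

But early knockdown needs an early transcript to destroy, and your gene supplies none in embryos, larvae or pupae. Its RNA can be lost only in adults, while agreement between independent hairpins argues against unintended targets. Keep your rearing plan. That result would support a requirement in adult neurons.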